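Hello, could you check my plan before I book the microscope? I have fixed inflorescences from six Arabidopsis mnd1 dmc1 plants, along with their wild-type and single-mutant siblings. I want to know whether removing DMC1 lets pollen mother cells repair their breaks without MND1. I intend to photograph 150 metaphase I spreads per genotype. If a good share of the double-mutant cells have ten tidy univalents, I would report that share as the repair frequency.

Give that microscope time to anaphase II. In male mnd1 dmc1, a large minority of cells show tidy univalents in meiosis I, yet almost every cell contains fragments in the second division. Your proposed frequency would overstate rescue even with far more photographs.

Find spreads in which sister chromatids have separated, which rules out metaphase II. Count cells with fragments or chromatid links in all four genotypes, ignoring unequal numbers of whole chromosomes. If nearly all the double-mutant cells are fragmented, report that meiosis I is milder and repair remains defective.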